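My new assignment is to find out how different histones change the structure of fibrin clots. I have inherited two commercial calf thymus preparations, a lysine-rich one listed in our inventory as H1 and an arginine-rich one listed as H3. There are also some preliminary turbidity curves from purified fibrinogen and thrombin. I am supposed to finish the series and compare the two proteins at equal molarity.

Arginine-rich calf thymus histone, type VIII-S, should be expected to contain mainly H4 and H2 variants, with H3 as a minor part. The name only tells me about amino acid content, and the core histones travel together during purification. The lysine-rich type III-S should be mostly H1 variants, but our other inventory entry is unsafe. If I trusted it, I would inflate the H3 dose and give H3 credit for whatever its companions do.

My first decision therefore matters most. If we really want to know about H3, I need to order recombinant or individually purified protein now. The powder is suitable only for asking what core histones do collectively.

For that broader question, I will dose by weight, going up to 100 mg/L, which should give measurable effects in fibrin. Every legend, including those for the old curves, will say "mixed core histones" and give the lot number.

Next I will send an aliquot for tryptic LC-MS/MS, asking for variants to be pooled by family and each shared peptide to be counted once. I won't blame the digest if H3 comes back low. Its short tryptic peptides can be undercounted, however, so I will also run a 15% SDS gel or a quantitative immunoblot alongside purified standards. The expected composition comes from a single laboratory, and I don't know how lots or suppliers differ, so my own measurements win.

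Once I have mass fractions, I can calculate each histone's µM as its fraction times total mg/L, divided by its kDa. I will use 15.3 for H3, 11.3 for H4 and roughly 14 for H2A and H2B.

Could the old curves tell me what is in the bottle? They cannot, since this material may raise turbidity as much as H1 or far less, and may make fibers thicker or thinner. I will run matched clots with and without it and get electron micrographs before claiming anything about diameter.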